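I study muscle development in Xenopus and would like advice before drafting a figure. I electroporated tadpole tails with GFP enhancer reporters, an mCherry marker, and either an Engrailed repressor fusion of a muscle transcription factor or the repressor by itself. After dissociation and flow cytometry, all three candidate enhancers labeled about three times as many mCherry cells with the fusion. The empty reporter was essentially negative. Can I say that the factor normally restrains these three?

That claim needs one more comparison. Repressor fusions can raise unrelated reporters by about this much relative to the repressor alone, and an empty reporter has too little activity to reveal it. The size is poorly established across systems, so measure it in your tails.

Put an enhancer from another tail cell type into the same backbone, or several if you can. It must give countable signal in electroporated cells, and your factor must not specifically control it or its cell type. Run it beside the candidates under both effectors, with about four biological replicates in each of two experiments.

For every reporter, divide the mean GFP-positive percentage of mCherry cells with the fusion by the mean with the repressor alone. Then divide each candidate's fold change by the reference's. Claim specific upregulation only for a significant rise with that ratio clearly above 1 both times.

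If the reference also triples, describe your candidates as indistinguishable from background. If it stays flat, they may well be specific responders, though not necessarily direct targets.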